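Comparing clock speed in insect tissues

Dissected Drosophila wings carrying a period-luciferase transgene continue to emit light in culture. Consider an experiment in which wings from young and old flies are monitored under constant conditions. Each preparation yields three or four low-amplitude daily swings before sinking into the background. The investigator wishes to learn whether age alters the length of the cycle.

Brief, weak rhythms require five parallel analyses. Obtain each wing's period from a damped cosine and from the average spacing of maxima, minima, upward mean-crossings and downward mean-crossings, all over the same window. Test the age difference separately for each, correcting for five comparisons. One analysis alone is insufficient because uneven cycles displace these features differently, sometimes producing significant differences of opposite sign. Such a conflict leaves the effect unresolved, and averaging merely hides it. Claim a direction when the five agree, and report their range, since none is established as best.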